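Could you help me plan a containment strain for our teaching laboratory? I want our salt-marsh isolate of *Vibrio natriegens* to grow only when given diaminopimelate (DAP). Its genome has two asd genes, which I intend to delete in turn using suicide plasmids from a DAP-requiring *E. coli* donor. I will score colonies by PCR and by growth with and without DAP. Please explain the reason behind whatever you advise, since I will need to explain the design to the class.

The usual approach is to delete the genes on DAP medium, as in *E. coli*, and its flaw is assuming that the supplement will rescue the mutant. In *V. natriegens* DSM759 Δdns, removing the last Asd yields no mutants on 0.25 g/L DAP. The evidence is slight and confined to that background, so your isolate needs its own test.

The reason is not known. DAP is needed for the cell wall, and the cells may be unable to bring it in. It is also possible that it enters but supports too little growth for mutants to be recovered. Present both to your class as possibilities.

First, delete one asd gene. Expect that mutant to grow unsupplemented, since the other enzyme is active. It cannot tell you whether feeding works.

Second, give one culture of this mutant a plasmid expressing asd, and another the empty vector. Keep the homology arms, and any guide target, out of the complementing copy.

Third, exclude your donor, which grows on added DAP and has exactly the dependence you are seeking. You can give both recipients a kanamycin-resistance helper plasmid and select with 250 µg/mL kanamycin, provided the donor is sensitive.

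Fourth, attempt the remaining deletion in both cultures together, supplying the empty-vector culture with DAP, lysine, threonine and methionine. The complemented culture is there to help distinguish failed rescue from failed editing.

Finally, confirm chromosomal deletions by diagnostic PCR and test their DAP dependence.

If neither culture yields mutants, check the editing and the plasmid's expression. Complementing first is routine for essential genes, but its success here is not established. If only the complemented culture yields mutants, keep them, without concluding that import is defective. They make their own DAP, however, so they won't provide the containment you want.

Adopt this design for the class only if the fed culture gives confirmed, DAP-dependent mutants.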